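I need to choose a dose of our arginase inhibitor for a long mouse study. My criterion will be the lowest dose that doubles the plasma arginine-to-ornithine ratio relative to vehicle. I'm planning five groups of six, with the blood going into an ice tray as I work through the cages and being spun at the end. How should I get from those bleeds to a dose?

My dose depends on trustworthy ratios, including the vehicle baseline. Some mouse blood iced for two hours or so gives very low arginine and high ornithine, probably through arginase acting in the tube. That could distort my fold changes.

I'll therefore spin each EDTA draw immediately, quick-freeze the plasma and store it at −80°C. Any unavoidable wait must first pass a comparison of immediate and held halves from several mice per group, with every pair's ratio shift small beside a doubling. Then I'll divide each group's ratio by vehicle's and choose the lowest dose reaching two.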